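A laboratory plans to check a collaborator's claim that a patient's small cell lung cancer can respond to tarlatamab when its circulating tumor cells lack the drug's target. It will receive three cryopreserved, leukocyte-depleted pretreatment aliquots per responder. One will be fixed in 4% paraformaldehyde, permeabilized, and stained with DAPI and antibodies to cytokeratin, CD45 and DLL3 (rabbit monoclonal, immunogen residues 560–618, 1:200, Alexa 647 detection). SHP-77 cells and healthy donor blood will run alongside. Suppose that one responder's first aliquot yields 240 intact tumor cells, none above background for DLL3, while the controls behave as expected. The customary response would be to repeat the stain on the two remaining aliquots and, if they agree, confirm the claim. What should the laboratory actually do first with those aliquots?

With 240 intact cells and none positive, sampling is hardly my problem, since the upper 95% limit is about 1.25% positive. Two more identical stains would tighten that while repeating any systematic blind spot.

Could the staining conditions hide the protein? Too little antibody misses weak expression, and too much buries it in background. The controls suggest 1:200 is workable, although SHP-77 cannot establish sensitivity to very low levels. Too little permeabilization would conceal an internal epitope, while too much could extract membrane protein, but the positive control argues against either being severe.

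That makes me ask where this epitope lies. DLL3 is 618 residues long, with its membrane span near residue 500, so residues 560 to 618 are in the cytoplasmic tail. Tarlatamab binds the extracellular region. My stain therefore shows that the tail is undetectable, whereas the claim concerns what the drug can bind outside the cell. A splice variant or truncation could remove the tail epitope and leave a membrane-anchored target, and SHP-77 would still stain perfectly. I have no evidence that this patient has such a variant, but the response gives me reason to look, and repeating the stain would consume the only material that could tell me.

I'm confident the first move is to thaw one aliquot and stain it live and unpermeabilized with a validated antibody to extracellular DLL3, ideally one sharing tarlatamab's binding site, using bright detection, a viability dye and the same controls. I'd then fix it and identify tumor cells by cytokeratin and CD45. I'd include similarly cryopreserved cells with low DLL3 to establish sensitivity, and keep the last aliquot frozen. Surface staining would undercut the claim for this patient. A clean negative would support a response despite circulating cells lacking detectable target, without showing that the tumor deposits lack it too.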